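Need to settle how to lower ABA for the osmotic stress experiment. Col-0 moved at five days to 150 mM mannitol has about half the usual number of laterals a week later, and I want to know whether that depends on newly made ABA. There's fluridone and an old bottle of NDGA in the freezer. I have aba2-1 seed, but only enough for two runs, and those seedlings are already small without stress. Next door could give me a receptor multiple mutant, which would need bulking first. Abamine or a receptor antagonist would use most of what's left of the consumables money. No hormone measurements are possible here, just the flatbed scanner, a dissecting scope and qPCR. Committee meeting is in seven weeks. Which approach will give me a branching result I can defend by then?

Use aba2-1, with ABA rescue. Fluridone bleaches seedlings and also depletes strigolactones. It also adds laterals on root formed before transfer and suppresses them on new growth, which could mimic or hide a rescue. NDGA inhibits lipoxygenases, and receptor tools test perception rather than synthesis.

1. Start bulking a few mutants now, and pilot on Col-0 to find an ABA dose that barely affects unstressed roots, trying 10 to 100 nM.
2. Run both genotypes with and without mannitol and ABA, twice, aiming for 20 seedlings over four plates per combination.
3. Mark tips at transfer, then record lateral number and primary growth. Compare each genotype's proportional reduction, testing the genotype by mannitol interaction, to allow for the mutant's size.
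4. Check RAB18 induction by qPCR after about six hours.

Weaker repression, restored by ABA, supports a synthesis requirement. Buy abamine only if unstressed mutants branch too little to score, or you must separate new synthesis from lifelong deficiency.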